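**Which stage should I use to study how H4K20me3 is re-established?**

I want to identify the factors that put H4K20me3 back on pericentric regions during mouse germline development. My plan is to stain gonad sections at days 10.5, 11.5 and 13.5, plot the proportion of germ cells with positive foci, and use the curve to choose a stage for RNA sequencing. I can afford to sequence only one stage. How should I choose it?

Rebuild the time course with a 30-minute, 37 °C post-fix on the slide before paying for sequencing. Routine fixation shows H4K20me3 at day 10.5, makes it fade or vanish at day 11.5, and still misses it in some germ cells at day 13.5. Your curve would suggest erasure and recovery, although the mark is still present at a reduced level on day 11.5. Somatic cells stain normally and give no warning.

At each age, remove the embedding medium and give one section the extended treatment and its neighbour 10 minutes at room temperature. Co-stain for a germ cell marker and use identical imaging. Any absence that the longer fix reverses was an artefact.

Add nuclear spreads, because post-fixing does not rescue everything. Gradually dry freshly dissociated cells on slides covered with fixative containing Triton X-100, stain them, and plot mean germ cell intensity in DAPI-dense regions relative to somatic cells.

If either preparation shows the mark throughout, drop the premise of rebuilding from nothing. Choose a sequencing stage only if the measured levels show a rise worth explaining.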